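When is a zero dose not really zero? Germ-cell precursors are made from stem cells in two stages, both normally containing the growth factor BMP4. Certain rhinoceros cells do best with none in the second stage, possibly because the first provides enough. A need already met elsewhere can make an important factor appear dispensable.

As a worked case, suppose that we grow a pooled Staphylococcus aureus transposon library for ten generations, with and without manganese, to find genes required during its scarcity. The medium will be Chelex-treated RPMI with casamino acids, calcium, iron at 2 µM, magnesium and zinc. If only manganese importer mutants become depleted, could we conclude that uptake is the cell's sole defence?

We could not. The manganese-free flask is our zero dose, and iron may meet the need as the earlier BMP4 possibly does. At just 1 µM, iron rescues a mutant unable to economize on manganese, probably by replacing it in enzymes. Such mutants would stay in the pool, and their genes would be overlooked.

Because this supply is present during the assay, changing the earlier stage alone is insufficient. Omit manganese, iron and zinc from both preculture and screen, restoring only 1 mM MgCl₂ and 100 µM CaCl₂. Retest depleted mutants individually with each metal at 1 µM, retaining those rescued by manganese regardless of iron. For specificity, check that the metal-binding protein calprotectin reproduces the defect and that a variant unable to bind manganese does not.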